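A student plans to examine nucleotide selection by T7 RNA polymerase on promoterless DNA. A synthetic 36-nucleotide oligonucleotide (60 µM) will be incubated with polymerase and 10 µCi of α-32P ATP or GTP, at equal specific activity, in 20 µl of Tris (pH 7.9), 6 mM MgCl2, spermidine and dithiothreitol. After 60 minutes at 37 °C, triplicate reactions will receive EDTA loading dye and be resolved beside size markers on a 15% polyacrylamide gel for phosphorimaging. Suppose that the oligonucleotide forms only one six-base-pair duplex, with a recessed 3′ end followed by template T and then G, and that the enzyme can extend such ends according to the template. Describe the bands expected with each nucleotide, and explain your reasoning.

The ATP reactions should give one main radioactive band at about 37 nucleotides, in all three replicates. The GTP reactions should give little or no signal at that position.

The six-base-pair duplex makes the oligonucleotide its own primer and template. The first unpaired template base beyond the recessed 3′ end is T, so the polymerase selects ATP and joins AMP to the 3′ hydroxyl. The α-phosphate becomes part of the new phosphodiester bond, while the β- and γ-phosphates leave as pyrophosphate. The product is therefore the original 36-mer carrying one labelled ribonucleotide.

Extension then stops because the next template base, G, calls for CTP, which is absent. There should be no substantial ladder of longer products.

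GTP fails at the first position because it is not the correct partner for T. The template G does not help, since it specifies C. Occasional G–T wobble pairing could produce a faint 37-nucleotide band, but this should be much weaker than the ATP product. With equal amounts of label at equal specific activity, the intensities can be compared directly.

One might wonder whether a duplex of only six base pairs is stable enough at 37 °C. It need not stay paired continuously, because the enzyme only has to capture it briefly, and the addition is covalent. Each reaction contains 1.2 nmol of oligonucleotide, so labelling even a tiny fraction over an hour is enough for phosphorimaging. Both nucleotides are also offered the same DNA, so incomplete pairing would not change which is preferred.

The unextended 36-mer will be invisible because it carries no label, and free nucleotide will run far ahead or off the gel. Under denaturing conditions, the result is a band just above the 36-nucleotide position with ATP and an essentially empty lane with GTP, indicating template-directed selection.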